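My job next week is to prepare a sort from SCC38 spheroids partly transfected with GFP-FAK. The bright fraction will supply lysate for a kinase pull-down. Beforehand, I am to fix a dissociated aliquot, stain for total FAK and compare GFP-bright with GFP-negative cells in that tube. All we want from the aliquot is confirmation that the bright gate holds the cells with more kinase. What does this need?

I would need separate reporter-only spheroids if I were asking what FAK does to detachment, because the negative cells in these cultures shed too and would give me a backward answer. But I am only asking which gate contains more kinase. That comparison holds whether or not the negative cells behave normally.

I will gate single cells, compensate for GFP spillover and compare background-corrected median FAK staining within the tube. A clearly higher signal in the bright gate is enough for me to go ahead with the sort.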